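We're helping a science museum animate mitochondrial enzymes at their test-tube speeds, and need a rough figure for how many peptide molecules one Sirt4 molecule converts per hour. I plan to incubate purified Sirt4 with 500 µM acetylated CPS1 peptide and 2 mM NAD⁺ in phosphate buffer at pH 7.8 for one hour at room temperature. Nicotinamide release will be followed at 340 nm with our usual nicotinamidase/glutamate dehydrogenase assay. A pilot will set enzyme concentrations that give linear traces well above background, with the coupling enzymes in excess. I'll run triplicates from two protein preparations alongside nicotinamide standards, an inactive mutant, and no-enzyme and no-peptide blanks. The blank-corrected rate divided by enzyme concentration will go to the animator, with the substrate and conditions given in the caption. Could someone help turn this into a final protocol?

Sirt4 is a weak deacetylase, so the likeliest difficulty is a slope close to background, but your pilot addresses that directly. Nicotinamide can also be released without peptide conversion, through spontaneous or enzymatic NAD⁺ breakdown, and your two blanks cover those routes. The inactive mutant should reveal contaminating activity, while the standards confirm that the coupling system keeps up. Some protein may be inactive, making the figure an average that understates a working molecule's speed, but that is acceptable for an animation. I see no reason to add anything.

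Go ahead as planned. Prepare phosphate buffer at pH 7.8 with 500 µM peptide, 2 mM NAD⁺ and your usual coupling mixture, typically including about 0.2 mM NADPH and 3 mM α-ketoglutarate. Let the baseline settle at room temperature so that contaminating nicotinamide is consumed, then start with Sirt4 at the concentration chosen in the pilot. Run both preparations in triplicate alongside the standards, mutant and blanks, matching storage buffer throughout, and read 340 nm every minute for an hour, noting the temperature. Fit the same linear interval in all reactions and subtract the no-peptide slope, which already includes spontaneous background, using the no-enzyme and mutant wells to confirm that the remainder depends on active Sirt4. Convert to µM nicotinamide per hour with the standards and divide by µM Sirt4. Since each deacetylation releases one nicotinamide, this gives peptides per enzyme per hour. Average the two preparations, round to one significant figure, and give the animator the interval between events as well, which may be many minutes or longer. The caption can read, "On average, one Sirt4 molecule converts about X acetylated CPS1 peptides per hour in a test tube at room temperature and pH 7.8, with 500 µM peptide and 2 mM NAD⁺."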